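The brightest cells in a protein transport assay, those crammed with fluorescent cargo, are tempting to discard. Yet they are the ones that clearly reveal depletion of the export protein SEC23A. Dimmer cells deliver their cargo almost on time, probably because the related SEC23B can handle a modest workload.

Pigment cells offer a companion case. Cultured alone, they miss the hormone signals of neighbouring skin cells, so an extract that strengthens those signals appears inert. A small priming dose of hormone uncovers it. Either experiment can be performed flawlessly while leaving out the situation in which the factor counts.

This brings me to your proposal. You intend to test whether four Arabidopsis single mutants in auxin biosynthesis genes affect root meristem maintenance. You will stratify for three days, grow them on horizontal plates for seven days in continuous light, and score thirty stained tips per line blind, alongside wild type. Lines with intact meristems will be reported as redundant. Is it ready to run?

Your claim would cover the root's life in general, while your test covers one untroubled week. Wherever that happens, requirements tend to be underestimated. Each mutation corresponds to the depleted export protein, and your plates to the dim cells or the unprimed culture. You might report redundancy for a gene that the meristem sometimes badly needs.

Unlike cargo or hormone, the relevant influence here hasn't been identified, so we must borrow a recipe. On vertical plates given three dark days and then four in continuous light, the ordinarily mild wei8 single mutant shows severe gravitropic defects and meristem degeneration, much like wei8 tar2. Please make that your main condition, and add wei8 to every plate. Record root direction before staining. The evidence centres on that one mutant, so yours may differ, but accept no negative until wei8 is clearly abnormal beside healthy wild type.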